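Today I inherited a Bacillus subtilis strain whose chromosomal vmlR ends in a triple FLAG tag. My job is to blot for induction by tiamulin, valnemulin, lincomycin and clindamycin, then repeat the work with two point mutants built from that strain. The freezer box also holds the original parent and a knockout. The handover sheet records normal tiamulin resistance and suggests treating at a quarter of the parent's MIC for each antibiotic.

Only tiamulin has been checked, and this tag sits on a protein that must fit against the ribosome to work. A tag can spare resistance to one drug yet cost something like eightfold against an analogue, so even valnemulin is an open question. Evidence on how often this happens is thin, which means I need my own plates.

First, I will measure MICs for the parent, FLAG strain and knockout in parallel on all four drugs, giving each strain its own range. I expect the FLAG strain to match the parent or fall below it, so its twofold series will span the knockout's MIC to double the parent's. If wells run short, I will centre on a quarter of the parent's MIC and go down to at least one thirty-second, keeping every drug.

Next, I will divide parent MIC by FLAG MIC for the loss, and FLAG MIC by knockout MIC for the protection remaining. A one-well difference counts only if it repeats.

For induction blots, I can accept some loss if protection is clear on all four. Eightfold over the knockout would reassure me, though that is no validated threshold. I will redesign the tag if the strain comes near the knockout, or if we need native activity and it is impaired.

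I will then replace the suggested doses, which could stop growth outright, with fractions of the FLAG strain's MICs. Each drug gets growth curves and blots across a series reaching below 1%, because induction can peak at a few percent of the MIC and fade as growth suffers.

The mutants must be compared with the FLAG strain, or I will blame them for the tag's cost. I will report that cost drug by drug.

Finally, weakened protection may shift the induction curve. Before claiming anything about native dose dependence, I will measure the transcript in the untagged parent.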